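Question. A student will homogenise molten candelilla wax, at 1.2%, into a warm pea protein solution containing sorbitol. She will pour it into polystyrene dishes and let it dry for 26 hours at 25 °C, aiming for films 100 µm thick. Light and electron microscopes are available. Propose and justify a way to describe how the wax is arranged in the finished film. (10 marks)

Model answer. The task is to tell two solids apart where they touch, after they have had hours to rearrange. Any method based on surface form favours material with a recognisable outline. Isolated particles are noticed, whereas a continuous sheet of the same substance may pass for background.

Scanning electron microscopy (SEM) of a freeze fracture is such a method. Used alone, it would push the student toward the verdict "dispersed". Probably because wax-rich and protein-rich zones differ little in relief, it can show globules in a dense, apparently unlayered matrix when part of the wax has segregated to the two faces. The underside can be affected even though wax creams upward.

She should therefore give the wax its own signal by adding Sudan III before homogenising. She should examine cross-sections at about 200× by differential interference contrast, using a lipid-free film to exclude edge effects. She should also search several fields of each face by SEM at 1000–2500× for a porous crust or irregular coating. Stain throughout the depth, with surfaces that agree, justifies "dispersed". Stained bands together with internal globules should be reported as partial stratification.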